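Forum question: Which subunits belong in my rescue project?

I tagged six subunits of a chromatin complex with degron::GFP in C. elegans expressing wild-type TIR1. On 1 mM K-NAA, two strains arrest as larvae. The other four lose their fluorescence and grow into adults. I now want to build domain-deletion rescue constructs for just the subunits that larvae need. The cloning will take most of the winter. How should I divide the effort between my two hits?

Best answer: Hold the cloning, because you may have more than two hits. A strain that reaches adulthood on K-NAA can arrest on the natural auxin, IAA. Losing fluorescence does not exclude this, since GFP clearance doesn't predict which compound gives the stronger phenotype. Neither is reliably stronger, and your low dose could also hide a requirement.

Put all six strains on four separate media: 4 mM IAA, matched ethanol (1% if your stock is 400 mM), 4 mM K-NAA, and plain agar. Include the TIR1-only parent throughout to reveal toxicity. Follow at least 100 synchronized worms per condition daily through day four, noting how many arrest and at what stage, and examine the gonads of any adults. Check GFP in several tissues after at least two hours of exposure.

Any subunit whose depletion reproducibly arrests larvae on either compound, with healthy controls, belongs in your project. Set one aside only if development is normal and depletion is verified on both. If your model depends on that subunit being dispensable, confirm it with a null allele.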